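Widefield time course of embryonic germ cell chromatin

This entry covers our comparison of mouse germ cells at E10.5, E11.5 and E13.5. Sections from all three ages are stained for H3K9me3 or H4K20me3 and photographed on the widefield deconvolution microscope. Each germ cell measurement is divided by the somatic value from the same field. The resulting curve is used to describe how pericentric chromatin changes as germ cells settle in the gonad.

1. Fix in ice-cold 4% paraformaldehyde, allowing three hours at E11.5 (44–47 somites). Prepare cryosections, because paraffin gives unreliable H3K9me3 staining.
2. Thaw and wash in PBS to remove the embedding medium.
3. **Fix the sections again for 30 minutes at 37 °C**, then rinse in PBS. A second use of 4% paraformaldehyde is reasonable. Without this step, E11.5 germ cells can appear empty while somatic cells look normal, so the ratio produces a false plunge in the curve. H3K9me3 at E10.5 does not need it, but treat all ages alike for comparability.
4. Give a companion slide ten minutes at room temperature instead. This is too little, so the pair reveals fixation dependence. Keep this check, since the supporting section evidence is sparse and the suspected cause, altered epitope availability, is unproven.
5. Skip heat retrieval, because cryosections stain without it. Even in paraffin, citrate alone does not prevent false H4K20me3 loss.
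6. Block for 30 minutes at room temperature in PBS containing 2% BSA and 5% donkey serum to limit background.
7. Apply antibodies to the mark and OCT4 overnight at 4 °C, using TRA98 to identify germ cells at E13.5. Follow with secondary antibodies and DAPI.
8. Prepare nuclear spreads from fresh tissue, because they stain more consistently. Dissociate pooled gonadal regions with a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Let the cells dry slowly on slides bearing 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain.
9. Hold acquisition and deconvolution settings constant. Measure mean intensity over whole nuclei and over above-background, DAPI-dense regions, since looser clustering alone makes germ cell foci smaller.
10. Record loss only when extended fixation and spreads both show it. At E11.5, both marks should persist, with H4K20me3 more clearly reduced.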